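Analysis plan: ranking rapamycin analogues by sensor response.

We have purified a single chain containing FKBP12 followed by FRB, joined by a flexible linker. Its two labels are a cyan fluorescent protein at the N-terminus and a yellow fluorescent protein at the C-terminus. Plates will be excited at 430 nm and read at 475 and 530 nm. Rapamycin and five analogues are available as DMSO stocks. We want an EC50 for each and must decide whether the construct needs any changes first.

Keep both labels and the existing domain order, and analyse the titrations as ordinary ratiometric FRET.

A single N-terminal dye beside the tryptophan-rich domain is the preferred starting layout when the signal depends on relieving contact quenching. In those sensors, a second dye may add quenching that binding cannot release. Here the labels are fluorescent proteins, whose chromophores are enclosed in barrels, away from the tryptophans of FRB and FKBP12. The signal is energy transfer from cyan to yellow, which requires both.

1. Prepare triplicate dilution series of each compound, spanning no response to saturation. Hold DMSO and sensor concentrations constant, with sensor well below the expected EC50 where sensitivity permits.
2. Include buffer blanks, sensor with DMSO alone, and compound without sensor. Put a rapamycin series on every plate as the reference.
3. Incubate at a fixed temperature until readings stop changing, checking the lowest concentrations in particular. Use the same gain settings throughout.
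4. Subtract the matching background from each channel, then calculate R as emission at 530 nm divided by emission at 475 nm.
5. Inspect the channels separately. Opposite changes in donor and acceptor emission support a change in FRET. Investigate wells in which both fall, since precipitation or absorption may be responsible.
6. Fit R = R0 + (Rsat − R0)/(1 + (EC50/c)^h), where c is compound concentration, h is the slope factor, and R0 and Rsat are the plateaus.
7. Repeat on three separate days, and report the geometric mean EC50 with its confidence interval, along with Rsat/R0.

Compounds that reach no plateau will receive a bound instead of an estimate. An EC50 near the sensor concentration will be flagged for possible ligand depletion and remeasured with less sensor. The remaining values will be ranked as apparent potencies under these assay conditions.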